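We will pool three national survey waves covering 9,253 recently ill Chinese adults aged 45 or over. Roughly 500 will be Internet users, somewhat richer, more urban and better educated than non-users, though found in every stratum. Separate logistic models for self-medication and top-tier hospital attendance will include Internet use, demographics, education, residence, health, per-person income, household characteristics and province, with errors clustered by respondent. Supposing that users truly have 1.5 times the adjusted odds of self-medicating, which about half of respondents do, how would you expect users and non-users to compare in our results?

I start with an illness, which becomes a reported treatment choice and then a coefficient. People who never report being ill are left behind, so the result applies to the recently ill. Someone could both self-medicate and attend hospital, but separate models keep both events. Pooling brings some people in twice, which clustering handles.

At the regression step, could education, income and residence absorb the Internet signal? With 500 users and an outcome near one half, I get a rough standard error of 0.09 to 0.10 on the log odds, against a true effect of 0.41. To pull that down to borderline significance, the other predictors would have to explain nearly 80% of the variation in Internet use. Modest differences, with users in every stratum, suggest far less. Even explaining a quarter would widen the error by only about 15%.

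Finally, the coefficient becomes an odds ratio, which for such a common outcome is larger than the ratio of probabilities.

I therefore expect users to self-medicate detectably more, with an adjusted odds ratio near 1.5 and a rough 95% interval of 1.2 to 1.9. That means about 60% of users against 50% of comparable non-users, or a fifth more. Crude percentages may differ, and the supposition implies nothing about top-tier attendance.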